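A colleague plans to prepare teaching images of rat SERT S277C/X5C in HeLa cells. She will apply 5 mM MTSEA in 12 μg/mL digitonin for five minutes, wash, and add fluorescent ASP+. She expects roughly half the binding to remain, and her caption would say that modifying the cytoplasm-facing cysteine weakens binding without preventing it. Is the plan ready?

Her caption would be wrong. At that detergent dose, poorly permeabilized cells retain unmodified transporter, which supplies the surviving signal. Full modification abolishes binding. She should raise digitonin to 25 μg/mL and keep membrane ASP+ binding as the readout, since uptake barely survives this dose. She should subtract background measured with 10 μM fluoxetine and normalize to MTSEA-free cells given equal detergent. The X5C parent belongs alongside, where inhibition should be a few hundred times slower. Approve the plan with those changes, and drop the proposed caption.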